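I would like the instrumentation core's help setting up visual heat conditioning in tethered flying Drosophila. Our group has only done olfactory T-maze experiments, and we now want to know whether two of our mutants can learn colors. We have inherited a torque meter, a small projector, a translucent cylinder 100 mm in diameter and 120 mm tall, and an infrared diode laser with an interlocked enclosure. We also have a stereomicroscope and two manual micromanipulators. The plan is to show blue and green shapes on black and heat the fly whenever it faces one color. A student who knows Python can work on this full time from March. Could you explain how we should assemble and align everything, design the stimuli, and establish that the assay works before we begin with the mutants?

I would establish ordinary pattern learning first, then whole-field color learning, and only then try colored shapes. Allow about three months.

Mount the meter above the cylinder on a damped table, with the fly centered at a recorded height. One projector cannot cover the cylinder directly, so add mirrors or rotate an illuminated filter drum with a motor. You also need a data acquisition board. Have Python sample torque at 200 Hz or more and rotate the scene against it, with under 50 ms latency. Calibrate torque and check zero daily.

Cold-anesthetize flies aged two to four days, use one manipulator to glue a wire hook between head and thorax, and rest them overnight with sugar and water. Level each head under the stereomicroscope, with the clamp oriented as in the rig. Use the other manipulator to aim the laser from behind and above, at the lowest power giving reliable avoidance. Have your laser safety officer approve the alignment procedure, and make the laser default to off.

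Begin with four alternating upright and inverted black Ts on white. Next, switch the whole arena between blue and green by quadrant. Finally, try four alternating colored bars on black, 40 degrees wide and 20 high. Center these bars 20 degrees above eye level (edges 9 and 29 mm above the eye on your cylinder). On black, bars at or below eye level can give almost no memory, even when flies distinguish them and avoid the heat. The best height may vary between rigs, so keep it adjustable and try 10 degree steps if memory is weak. Use steady illumination, because single-chip DLP projectors flash their colors sequentially. Balance spontaneous preference, then vary intensities to exclude brightness learning.

Run nine two-minute blocks: two pretest, two training, one test, two training and two test. Heat two opposite quadrants, punishing each color in half the flies. Score safe time minus punished time, divided by total time. A wild-type test score around 0.3 across 20 to 30 flies, repeated in a second batch with unheated controls near zero, is a good milestone.

Then run the mutants blind, interleaved with background-matched controls, checking that flight and heat avoidance are normal.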